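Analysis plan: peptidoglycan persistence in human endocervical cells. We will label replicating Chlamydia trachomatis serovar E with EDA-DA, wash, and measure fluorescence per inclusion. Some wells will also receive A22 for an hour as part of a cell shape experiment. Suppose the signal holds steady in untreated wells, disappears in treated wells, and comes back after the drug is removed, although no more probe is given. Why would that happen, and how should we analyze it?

Such a return would mean that usable label had survived the wash and was incorporated when synthesis resumed. This happens with strain L2 in cycloheximide-treated mouse fibroblasts. Inhibiting MreB, the target of A22, abolishes ring signal within an hour, and signal recovers after washout even when unlabeled D-Ala-D-Ala is abundant.

Why the signal disappears is unresolved. The ring may normally be replaced rapidly, with retained probe concealing the exchange, or disturbing MreB may destroy an otherwise fairly durable ring. Recovery fits both explanations.

For our strain and host, we will first check that 75 µM A22 promptly prevents labeling. After two hours with 4 mM EDA-DA, washed cultures will spend one hour with or without the drug. We will compare summed signal per inclusion, because expansion alone reduces the mean. Extra treated wells will be rinsed and fixed following 30 and 60 minutes without drug or probe. Should they stay dim, fresh probe will test whether synthesis has restarted.

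If signal returns or the chases diverge, we will derive no normal half-life from either curve. We will report untreated values as net retention and the A22-dependent fall as loss under MreB inhibition.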